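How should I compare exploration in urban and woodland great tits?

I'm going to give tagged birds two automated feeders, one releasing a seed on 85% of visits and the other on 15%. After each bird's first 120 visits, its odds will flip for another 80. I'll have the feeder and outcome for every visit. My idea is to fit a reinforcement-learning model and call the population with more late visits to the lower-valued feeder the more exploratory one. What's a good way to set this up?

A quick analysis could award "most exploratory" to the birds that are most set in their ways. As soon as the fitted values cross, the score counts every visit to the old favourite feeder, regardless of motive. Discarding early visits won't resolve this. In a basal ganglia model, increased habit influence pushes the score up dozens of trials after reversal. That makes it worth checking your birds.

Begin with the population difference in two windows, the plateau before the flip and the late period after it. If one population is higher by a similar amount in both, report that this favours general randomness. If it is higher only afterwards, with strings of visits to the old feeder, fit both habit and slow relearning. If the pattern is murky or visits are scarce, offer both habit and exploration as readings.

Next, try a model with a memory of choices. Neither this nor the two-window check has been validated, so you will test them by simulation below. For the visited feeder, use Q ← Q + α(r − Q), where r is 1 for a seed and 0 for none. Allow different α for positive and negative prediction errors, although that alone won't remove the ambiguity. Give each feeder a trace starting at zero, and after every visit apply H ← H + η(c − H), with c = 1 for the chosen feeder and 0 for the other. Leave η free so that the memory can be long.

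Fit P(old) = logistic(βΔQ + κΔH), subtracting the new feeder's quantities from the old feeder's. Compare versions in which the populations differ in κ (habit weight), β (value sensitivity, with lower values meaning more randomness) or α (learning rate).

Finally, simulate birds on your own schedule, changing only one of those three parameters at a time, and run everything on them. A simulated habitual bird that comes out as exploratory exposes the confound. Unless you can recover which simulation was which, name your outcome "lower-value choice rate" and discuss habit, randomness and slow relearning along with exploration.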